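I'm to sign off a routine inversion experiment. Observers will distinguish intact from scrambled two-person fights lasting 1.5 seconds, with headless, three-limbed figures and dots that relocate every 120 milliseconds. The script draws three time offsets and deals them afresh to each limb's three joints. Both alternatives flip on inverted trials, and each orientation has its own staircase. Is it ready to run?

People will ask about tracking single dots, but such short lifetimes discourage that.

What does the foil preserve, though? If it retains the very quality that a manipulation weakens, both choices may deteriorate together while performance holds. That is probably why sliding whole limbs in time yields almost no inversion cost: the foil still looks like a person.

For that to happen, each limb must keep its internal timing. In this script, shoulder, elbow and wrist receive different offsets, as do hip, knee and ankle. Reusing three values throughout leaves no limb intact, and this is the kind of display in which inversion roughly doubles thresholds.

It can run as written. I'll fit the 75 percent points and divide inverted by upright, expecting about two.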